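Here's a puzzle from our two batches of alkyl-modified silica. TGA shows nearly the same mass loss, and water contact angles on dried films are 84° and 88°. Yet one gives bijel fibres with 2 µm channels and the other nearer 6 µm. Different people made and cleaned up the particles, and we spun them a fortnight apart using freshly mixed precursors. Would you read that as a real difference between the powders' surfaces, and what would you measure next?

Not yet. My first suspect is a difference in cleanup, especially the last aqueous pH if these are acid-grafted particles used without surfactant. That pH affects their charge even in alcohol, and acidic particles can give much wider channels with little change in contact angle. Four degrees is within the usual scatter for dried films, and TGA doesn't readily distinguish grafted silane from adsorbed residue, so neither establishes whether the surfaces match.

I'd work through it in this order:

1. Ask whether each person neutralised their batch. Spin both on the same day with one liquid stock, matching silica content by dry weight and using identical flows. If the gap vanishes, look to the earlier precursor composition, bath water content or temperature.
2. Check for residues by comparing the supernatants' oil/water interfacial tension and, after dilution in water, their pH and conductivity. Free silane lowers the tension, while acid or salt changes particle charge, so compare electrophoretic mobility in the alcohol too. Wash both batches identically, with three or four alcohol cycles, and respin. Washing may not equalise charge, so also bring a portion of each to the same pH in water, 7 to 8, with 0.1 M NaOH before returning it to alcohol. The best pH depends on grafting and liquids. Convergence points to the workup.
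3. Run DLS in the precursor's alcohol and look for sediment. Aggregates cover less interface per gram and give wider channels, especially if one person dried their powder. Sonicate, remove the coarse fraction and readjust the solids.
4. If the gap survives, compare wetting by shaking each batch with your oil and water at several ratios. Different emulsion inversion points would support a real surface difference, which you could correct through the silane dose.

Image at the same depth throughout, because channel width can vary severalfold across one fibre.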